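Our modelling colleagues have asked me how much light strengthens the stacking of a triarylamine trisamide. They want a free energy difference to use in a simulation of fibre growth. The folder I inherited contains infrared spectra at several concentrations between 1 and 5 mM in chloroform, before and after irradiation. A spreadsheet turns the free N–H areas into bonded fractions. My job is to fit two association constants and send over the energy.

The energy would come from −RT ln(K_light/K_dark), so everything hangs on those fractions. The irradiated ones are only upper limits. Light makes radical cations here, and a few percent can alter the spectra of several times as many molecules, apparently through mixed-valence association. My fit would turn all that lost N–H intensity into stronger hydrogen bonding, and the simulation would grow fibres from what might be an oxidation signal. Taking off the radical percentage would still leave the affected neutral partners in the count.

First I need baselines recorded just before irradiation, and dark controls with the same age and temperature history. These solutions can be metastable, and if the controls drift, even K_dark is doubtful.

Then I will recompute α = 1 − A/(cℓε). I need the integrated 3433 cm⁻¹ band for A, total molecular concentration for c, cell path for ℓ, and the integrated molar absorptivity of fully dissociated neutral material for ε.

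Next comes an irradiation time series. I will keep the stack bands at 3290 and 1655 cm⁻¹ apart from the broad 3200 and sharp 1566 cm⁻¹ bands of oxidised species, since a red shift by itself cannot justify a stacking constant. I will normalise the 1566 cm⁻¹, 820 nm and TEMPO-calibrated EPR traces and see whether N–H loss follows them. If so, oxidation may explain it. This also checks the assignments, which rest on very few compounds.

For each concentration I will send the dark estimate, the irradiated fraction and increase both marked "at most", and the radical content. I can fit the dark data if they prove equilibrated, but I will tell the modellers that these spectra establish no stabilisation by light, and that they should include a run with none.

Some real extra bonding is still possible. I will support light-driven stacking only if both stack bands grow beyond the controls and scattering, done before the radicals decay, agrees.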